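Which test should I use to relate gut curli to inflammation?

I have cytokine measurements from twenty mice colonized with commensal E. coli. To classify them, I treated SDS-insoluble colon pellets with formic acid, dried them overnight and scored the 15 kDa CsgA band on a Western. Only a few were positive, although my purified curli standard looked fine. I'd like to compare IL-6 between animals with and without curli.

Most people would go straight to a Mann–Whitney test, but your groups may be wrong. After one acid treatment, tissue curli can remain polymerized in the well, placing positive mice in your negative group. Purified fibers may come apart more readily, so your standard does not exclude this.

Reclassify the animals first, adding cecum if you saved it. In a fume hood, mix the washed pellet from 50 mg of tissue with 500 µL of 90% formic acid. Hold it at −80°C for an hour, then freeze-dry for 24 hours on acid-rated equipment. Carry out three full rounds with new acid each time. Load without boiling, include the wells in the transfer, and score both monomer and dimer. Well-only samples need additional rounds before being assigned.

This is unvalidated for E. coli, so verify that zero, one and three rounds shift signal into the bands, using uncolonized tissue to check specificity.

Then compare IL-6 between "detected" and "not detected" animals. Account for bacterial load, since it could affect both detection and inflammation.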